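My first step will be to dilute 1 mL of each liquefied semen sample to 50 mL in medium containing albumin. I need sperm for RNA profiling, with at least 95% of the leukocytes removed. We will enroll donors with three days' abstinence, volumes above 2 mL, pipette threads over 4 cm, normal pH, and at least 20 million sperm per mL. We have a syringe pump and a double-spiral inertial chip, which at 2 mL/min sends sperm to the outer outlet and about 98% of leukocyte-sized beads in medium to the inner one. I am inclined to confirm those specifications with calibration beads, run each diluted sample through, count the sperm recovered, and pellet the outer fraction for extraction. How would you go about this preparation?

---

Threads over 4 cm stand out to me, because normal liquefied semen forms threads no longer than about 2 cm. Every enrolled sample will therefore be hyperviscous. A liquid that draws into threads is also elastic, meaning that it contains long molecules or networks that stretch under flow.

Would fiftyfold dilution remove the problem? At 2% seminal plasma, the bulk viscosity should approach that of the medium, so pump pressure does not worry me. Elasticity, however, can persist in very dilute solutions. Pushing 2 mL/min through a submillimeter channel produces shear rates of thousands per second or more, so molecules that take just a millisecond to relax would remain stretched. The chip sorts by balancing inertial lift against drag from the secondary flow in its curves. Adding elastic lift could move leukocytes away from the inner wall and into the sperm outlet. Beads in clean medium would never reveal this, and a drop from 98% to 95% removal uses up the entire margin.

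Crowding seems much less important. Even 100 million sperm per mL becomes 2 million after dilution, occupying far less than 1% of the volume, so collisions should scarcely disturb focusing. The 25-minute run is also short enough that I expect little RNA loss from intact sperm.

Would the planned count catch a failed separation? Sperm recovery could look excellent while leukocytes travel alongside them. Each leukocyte carries on the order of a hundred times more RNA than a sperm, so even 1% contamination could supply about half of the extracted RNA.

I would add a wash before the chip, pelleting the diluted cells, discarding the supernatant with its dissolved seminal polymers, and resuspending in 50 mL of fresh medium. I would also count CD45-stained leukocytes in the input and outer fraction, confirming 95% removal before extraction. I cannot be certain that dilution alone would fail, but with these donors I consider the risk substantial enough to justify both steps.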